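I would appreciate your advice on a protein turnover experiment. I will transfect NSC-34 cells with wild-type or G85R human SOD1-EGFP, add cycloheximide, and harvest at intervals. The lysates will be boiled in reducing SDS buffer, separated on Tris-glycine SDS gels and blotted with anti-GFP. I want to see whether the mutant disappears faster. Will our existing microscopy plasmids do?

Your existing plasmids will do well. I would change the tag if you were measuring activity in these lysates on 7.5% native gels, where mouse SOD1 sits too near SOD1-EGFP and both clear the stain. You are detecting denatured protein with an antibody against GFP. Mouse SOD1 gives no signal with that antibody, wherever it migrates.

Collect a sample when you add cycloheximide, and harvest both variants on the same schedule. Keep extraction conditions constant, and load matched amounts with each complete time course on one blot. Include untransfected lysate to identify nonspecific antibody bands.

After transfer, record a total-protein stain, probe for GFP, and take an exposure in which no fusion band is saturated. Normalize the full-length fusion signal to the loading measurement, then express each value as a fraction of that variant's starting value. Repeat with independent transfections and compare the decay curves. Keep the EGFP tag and run the chase as planned.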